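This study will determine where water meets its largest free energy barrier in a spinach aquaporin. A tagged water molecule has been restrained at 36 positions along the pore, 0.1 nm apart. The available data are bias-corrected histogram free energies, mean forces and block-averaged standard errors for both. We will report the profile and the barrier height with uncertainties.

**Model.** We will use a Gaussian process with kernel w² exp[−(x−x′)²/(2ℓ²)] and joint value and derivative covariance K. The observations y will have covariance C = K + blockdiag(σf²I, σd²I), plus jitter.

**Noise.** Both the histogram noise σf and the force noise σd will be inferred. Block errors will serve only for comparison because they omit model mismatch. Imposing them can drive ℓ down until spurious ripples obscure the barrier.

**Estimation.** Offsets will be marginalized through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, with H assigning histogram values to windows and containing zeros for forces. The log target will combine ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] with normal priors on all four log parameters, wide enough to admit noise well above sampling error. Four No-U-Turn chains will each run 500 warmup steps and 1,000 draws. We will average profiles once R̂ is below 1.01 and effective sample sizes exceed 200.

**Checks.** Because this approach has had little validation, we will compare well-sampled regions with weighted histogram analysis. We will also investigate multiple modes or any ℓ far below 0.1 nm.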